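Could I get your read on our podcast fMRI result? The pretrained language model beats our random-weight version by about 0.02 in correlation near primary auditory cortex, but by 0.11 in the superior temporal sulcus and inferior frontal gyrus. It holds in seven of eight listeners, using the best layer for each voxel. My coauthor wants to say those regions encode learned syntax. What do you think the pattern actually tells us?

The pattern tells you that something learned in pretraining helps predict STS and IFG responses, but it doesn't single out syntax. Pretraining also teaches word meaning, frequency, predictability and longer context, any of which could produce this result. Seven of eight listeners is reassuring for its consistency.

Two things could exaggerate it. If each voxel's best layer was chosen on the test data, redo the selection within the training folds for both models. Regions also differ in reliability, so compare gains relative to a noise ceiling, using repeats or intersubject correlation, and test the region by model interaction across listeners. Average over five or so random seeds as well.

To test syntax, fit a baseline with acoustics, phonemes, word rate, frequency, surprisal and static word embeddings. Then add parser features, such as dependency labels and tree depth, using banded ridge, and ask how much of the pretrained advantage they account for beyond that baseline. A sizable share would support your coauthor. Features from locally scrambled transcripts are a cheaper check, although scrambling disrupts meaning too. If you can scan again, jabberwocky sentences versus matched nonword lists separate the two better.

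For now, I'd write: "Pretraining improved prediction more in STS and IFG than in early auditory cortex, consistent with sensitivity to learned linguistic information."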